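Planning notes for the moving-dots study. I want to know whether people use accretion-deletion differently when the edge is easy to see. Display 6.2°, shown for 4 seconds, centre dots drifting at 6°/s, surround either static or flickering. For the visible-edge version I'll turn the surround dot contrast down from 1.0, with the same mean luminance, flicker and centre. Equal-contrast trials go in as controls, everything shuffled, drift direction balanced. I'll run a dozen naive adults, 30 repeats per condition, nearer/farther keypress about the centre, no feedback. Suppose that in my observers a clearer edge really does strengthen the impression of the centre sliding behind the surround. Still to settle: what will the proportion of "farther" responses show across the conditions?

Let's start with what the edge is made of. With a static surround, motion alone draws a crisp border, and dots vanishing at it look as if they slide underneath. With flicker, dots appear and vanish everywhere, so the border is poorly marked and the coherent centre can look like a patch floating in front. Turning down the surround contrast gives us that border back. Now we ask what else it does.

Fainter textures tend to look more distant, so a dim surround could push the centre forward. That favours "nearer", meaning it could hide our predicted effect but would not manufacture it. To reverse the result, it would have to beat four seconds of continuous occlusion at a visible edge. Contrast is a fairly weak depth cue against clear occlusion, so we should expect it to trim the effect at most. The static trials give us a check, since their edge is already clear and any fall in "farther" responses would expose this bias.

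Lower contrast also weakens the flicker signal, even at an unchanged flicker rate, making the centre's disappearing dots easier to pick out. That probably contributes, but it is largely another way of making the occluding edge visible. It limits any claim about a contrast-defined contour specifically, without changing our prediction. Matching mean luminance, with a linearised display, keeps overall brightness out of it.

So we expect "farther" responses to be lowest with the equal-contrast flickering surround, possibly below one half, and to rise as that surround's contrast falls, approaching the static level. Static trials should be mostly "farther" throughout, with little room to rise. The signature is a shrinking gap between static and flickering conditions, driven by the rise under flicker. Any downturn is likeliest where the surround becomes too faint to look like a surface.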